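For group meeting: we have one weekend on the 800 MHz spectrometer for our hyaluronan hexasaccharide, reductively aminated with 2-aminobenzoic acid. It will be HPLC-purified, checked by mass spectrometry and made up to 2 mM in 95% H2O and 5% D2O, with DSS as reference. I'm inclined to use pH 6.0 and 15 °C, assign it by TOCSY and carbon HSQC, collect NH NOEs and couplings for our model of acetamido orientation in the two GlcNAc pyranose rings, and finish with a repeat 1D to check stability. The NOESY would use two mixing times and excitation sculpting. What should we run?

Reductive amination opens the reducing-end sugar, so we should be sure the rings we want survive. With the usual hexasaccharide ending in GlcNAc, three GlcNAc residues become two pyranoses and one open chain, which matches our model. The opened residue still has an acetamido NH that could be misassigned, but its distinct spin system should show up in the TOCSY and carbon HSQC.

Could we lose the amides to water exchange? At pH 6.0 and 15 °C, exchange should be slow enough for both NOEs and couplings, and excitation sculpting avoids the sustained saturation that presaturation would transfer to them. It may attenuate anomeric signals near water, but we can read those cross-peaks on the NH side of the spectrum. We might also worry that a molecule of about 1.3 kDa sits near the NOE null. At 800 MHz, though, the null corresponds to a correlation time of roughly 0.2 ns, and in cool water we very probably tumble more slowly than that. We should get usable negative NOEs without needing ROESY, and the two mixing times will help expose spin diffusion.

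Overlap between the two ring amides is harder to predict, since their environments are similar. Still, they sit at different distances from the aromatic tag and the free end, and this field gives us a good chance of separating them. Their couplings to H2, probably around 9 to 10 Hz, should comfortably exceed the linewidths. Aggregation seems unlikely for a short polyanion at 2 mM, and the reduced linkage should easily last a weekend, with the closing 1D there to reveal any change.

So we run it as proposed at pH 6.0 and 15 °C: an opening 1D for the NH couplings, TOCSY and HSQC for assignment, most of the remaining time on the two NOESY spectra, and the repeat 1D last.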